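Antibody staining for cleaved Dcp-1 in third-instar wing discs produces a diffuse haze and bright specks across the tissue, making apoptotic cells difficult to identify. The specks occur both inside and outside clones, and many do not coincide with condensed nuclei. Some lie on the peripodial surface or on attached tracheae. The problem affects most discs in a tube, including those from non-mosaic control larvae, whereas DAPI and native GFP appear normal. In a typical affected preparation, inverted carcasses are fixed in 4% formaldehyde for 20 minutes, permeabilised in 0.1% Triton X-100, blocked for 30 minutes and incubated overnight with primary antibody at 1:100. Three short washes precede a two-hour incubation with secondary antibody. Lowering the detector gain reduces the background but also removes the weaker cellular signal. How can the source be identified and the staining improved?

The likeliest source of the specks is aggregated secondary antibody, with insufficient washing adding the haze. Deposits on the peripodial surface and tracheae, unrelated to genotype or condensed nuclei, are unlikely to be apoptosis. Excess primary is the next suspect, followed by particles in the blocking solution.

To distinguish these, split one batch of fixed larvae into full staining, secondary only and no antibody, and image at identical settings. Specks with secondary alone implicate the secondary or its diluent. Background only with the full stain implicates the primary, while signal without antibodies indicates autofluorescence or debris.

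Alongside these controls, I would try the following:

1. Spin both antibody stocks at about 15,000 g for 10 minutes at 4°C and pipette from the top. Use fresh block, such as 5% normal goat serum, passed through a 0.22 µm filter.
2. Keep the fixation, but remove fat body and gut, and use only about ten carcasses per tube. Keep them submerged throughout.
3. Use 0.3% Triton X-100 in PBS for permeabilisation and washes, and block for an hour.
4. Compare primary at 1:100, 1:200 and 1:400, overnight at 4°C.
5. Wash four times for 15 minutes in 1 ml with rocking after each antibody.
6. Use a highly cross-adsorbed secondary at 1:500 to 1:1,000 for two hours, and remove tracheae when mounting.

Include a positive control, such as discs fixed four hours after 40 Gy irradiation or discs briefly expressing hid, so you can tell cleaner staining from lost sensitivity. Set the gain on these. Real signal fills cells or cell fragments, usually lies basally and often accompanies pyknotic nuclei.

If specks persist, borrow a working secondary, preferably far-red. If the haze follows the primary, preabsorb it overnight against fixed larval carcasses with the discs removed, or try another lot. TUNEL provides an independent fallback.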